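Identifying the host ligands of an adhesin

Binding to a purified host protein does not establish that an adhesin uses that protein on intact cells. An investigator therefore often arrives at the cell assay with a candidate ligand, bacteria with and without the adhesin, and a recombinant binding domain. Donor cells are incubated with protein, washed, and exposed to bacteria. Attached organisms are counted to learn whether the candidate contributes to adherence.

Before choosing the protein, find out whether the adhesin or its relatives mediate aggregation or biofilm accumulation. If they do, its own domain may produce clumps without lowering adherence, even when no zinc is supplied. The proposed reason is that the domain occupies the ligand but offers a new attachment site to adhesins on the bacteria. In such cases, proceed as follows.

1. Select another adhesin that recognises the same ligand as the principal blocker.
2. Divide cells from each of at least three donors among this blocker, the original domain, a nonbinding relative, and buffer.
3. Apply proteins at 6 µM for 40 minutes at room temperature. Wash, then add bacteria lacking redundant adhesins for one hour at 37 °C, including an adhesin-negative control.
4. Score at least ten cells per condition blind. Report each donor's adherence as 100 × treated mean / buffer mean, together with the proportion of bacteria in aggregates.

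Specific inhibition by the second adhesin supports shared ligands. Unaltered totals with new aggregates leave ligand involvement open, whereas unaltered totals without aggregates call for an activity check and titration. Evidence for bridging is slight, so test whether immobilised domain selectively captures adhesin-bearing bacteria.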